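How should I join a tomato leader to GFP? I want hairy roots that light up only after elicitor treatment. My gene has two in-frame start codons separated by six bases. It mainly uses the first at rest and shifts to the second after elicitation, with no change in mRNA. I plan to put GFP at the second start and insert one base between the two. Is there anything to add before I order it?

Best answer: A frameshift alone is the usual design, but resting ribosomes that scan past the first start will still make GFP. Keep the whole leader and your inserted base, and make two more changes together. Give the first start a strong Kozak context (adenine-rich, with a purine at −3), and add about 15 nucleotides between the starts, making your gap 22. Either change alone can leave background, while induction can survive both. The evidence comes from just one leader, so compare mock-treated and elicited roots to check yours.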